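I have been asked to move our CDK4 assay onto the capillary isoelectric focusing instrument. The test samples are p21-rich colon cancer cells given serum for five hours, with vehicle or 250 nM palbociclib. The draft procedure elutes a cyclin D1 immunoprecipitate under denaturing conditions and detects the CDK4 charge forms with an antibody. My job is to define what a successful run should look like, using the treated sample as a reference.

A cyclin antibody recovers CDK4 both with and without p21, and palbociclib apparently shifts the active kinase into the p21-free group. So I cannot require the phosphorylated peak to shrink in this eluate, however much p21 the untreated complexes carry. I would be rejecting good runs. A kinase assay on washed beads would not rescue me, since the drug should be gone.

I will first confirm inhibition by dividing phospho-pRb T826 by total pRb in whole lysate. Then I will split each sample among cyclin D1, cyclin D3 and p21 antibodies. After verifying the acidic T172 peak against a two-dimensional gel, I will divide its area by total CDK4 peak area and record recovery alongside it.

With palbociclib, I expect that fraction to fall only in the p21 eluate. For a reference that lowers it in cyclin eluates, I need roscovitine present throughout stimulation.

These expectations come from qualitative work in one line. Before fixing acceptance criteria, I will deplete p21 from treated lysate and see whether active cyclin D1-CDK4 stays behind.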